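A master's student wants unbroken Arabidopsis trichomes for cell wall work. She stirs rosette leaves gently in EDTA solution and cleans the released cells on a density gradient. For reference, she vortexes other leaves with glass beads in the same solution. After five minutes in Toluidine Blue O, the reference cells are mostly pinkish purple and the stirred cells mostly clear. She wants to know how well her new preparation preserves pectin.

**Does the contrast show that stirring in EDTA removed the pectin?**

No. Five minutes is enough for vortexed trichomes, but stirred ones usually remain pale that early even when they contain pectin. Beads probably damage the wall and let dye in, though the mechanism is unproven. Gradient purification does not erase this difference.

**What should she do next?**

Above all, she should lengthen the stain to at least an hour in the dark. She can transfer 20 µL of trichomes in phosphate-buffered saline with a cut tip and add 20 µL of 0.02% aqueous dye. Scoring aliquots at 5, 30, 60 and 120 minutes will show when the pinkish purple fraction levels off in both preparations. She should then use that one time for both.

**What would justify suspecting real loss?**

Both the long incubation and a separate Ruthenium Red stain would have to be weak, and she would still need chemical confirmation. If Ruthenium Red colors the cells, pectin is present. Even good staining cannot exclude partial extraction, especially as both preparations were exposed to EDTA.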